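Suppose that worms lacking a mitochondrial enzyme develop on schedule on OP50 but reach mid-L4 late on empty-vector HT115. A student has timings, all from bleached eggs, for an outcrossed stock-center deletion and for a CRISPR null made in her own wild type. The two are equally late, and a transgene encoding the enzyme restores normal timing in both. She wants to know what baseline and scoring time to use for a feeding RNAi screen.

On a given food, write observed delay as D = G + B, where G comes from the intended gene and B from the background. B can be negligible on OP50 yet large on HT115, as with RB2355's copper-importer mutation. Comparable independent alleles share G, so D₁ − D₂ = B₁ − B₂. This subtraction requires pure HT115, because even 1% OP50 can shrink B.

Here the difference is zero, and rescue removes the whole delay, leaving D = G. She should score when her mutants reach the required stage and compare each treatment with the same genotype on empty vector.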